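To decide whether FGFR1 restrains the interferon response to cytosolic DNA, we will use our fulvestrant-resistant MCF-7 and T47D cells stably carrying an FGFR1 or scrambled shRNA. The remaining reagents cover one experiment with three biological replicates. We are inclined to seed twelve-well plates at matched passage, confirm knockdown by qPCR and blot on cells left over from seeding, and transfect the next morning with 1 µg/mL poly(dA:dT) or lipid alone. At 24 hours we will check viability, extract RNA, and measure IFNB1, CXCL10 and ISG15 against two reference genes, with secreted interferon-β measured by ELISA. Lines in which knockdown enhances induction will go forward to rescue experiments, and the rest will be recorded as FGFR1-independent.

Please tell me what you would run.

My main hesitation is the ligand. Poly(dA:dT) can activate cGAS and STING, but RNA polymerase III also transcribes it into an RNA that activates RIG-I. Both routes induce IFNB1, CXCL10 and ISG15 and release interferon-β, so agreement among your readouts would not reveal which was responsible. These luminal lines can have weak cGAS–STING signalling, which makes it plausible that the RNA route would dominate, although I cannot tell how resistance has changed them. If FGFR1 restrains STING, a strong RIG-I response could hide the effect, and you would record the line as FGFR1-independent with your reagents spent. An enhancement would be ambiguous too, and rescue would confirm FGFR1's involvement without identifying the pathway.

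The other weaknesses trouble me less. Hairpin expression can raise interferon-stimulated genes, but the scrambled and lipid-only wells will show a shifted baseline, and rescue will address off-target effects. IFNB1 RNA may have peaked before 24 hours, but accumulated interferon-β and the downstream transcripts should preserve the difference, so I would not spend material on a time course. A negative result also assumes that FGFR1 stayed low during the response, so does anything measure it then? The leftover cells are never stimulated. A stable hairpin would ordinarily seem dependable, and the exception came to light only through experiment: a day of poly(dA:dT) can restore silenced FGFR1 mRNA, partly or fully, without changing it in scrambled controls. The evidence is thin and does not establish protein recovery, but your two groups could converge during the assay.

I would run all three replicates and add FGFR1 to the qPCR on every harvested sample, dropping ISG15 if reagent is short. Calculate the fraction remaining in knockdown relative to scrambled cells separately for lipid-only and stimulated wells. I would also include a herring testis DNA arm at 1 µg/mL to address the RIG-I ambiguity. Advance lines showing enhancement. Record no detectable FGFR1 dependence only where that DNA induces a response and depletion persists, and call a null result inconclusive wherever FGFR1 has returned.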